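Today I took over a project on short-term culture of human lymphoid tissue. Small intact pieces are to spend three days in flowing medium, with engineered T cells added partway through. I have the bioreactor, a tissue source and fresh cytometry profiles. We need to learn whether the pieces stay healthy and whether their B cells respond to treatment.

I must embed the pieces in 0.5% agarose, using 300 µL at 40 °C for four 3 mm cubes. Between conventional collagen sponges, lymphocytes would flush out and viability would drop. After a day's perfusion, I'll add CAR T cells to the medium and leave the gel alone. On paper its pores exclude them, but a small number reach the tissue anyway. Two days later, I expect fewer live B cells than with untransduced cells. Since evidence is thin, I'll check retention and viability against sponges myself.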